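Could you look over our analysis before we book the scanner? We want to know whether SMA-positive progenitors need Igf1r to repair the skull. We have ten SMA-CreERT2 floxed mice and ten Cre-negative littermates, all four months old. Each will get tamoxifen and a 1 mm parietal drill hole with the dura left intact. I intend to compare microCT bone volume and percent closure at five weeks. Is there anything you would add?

I would change the primary outcome. Your driver reaches the outer periosteum and leading edge, but largely misses the dural surface, where about three fifths of the new bone grows. A scan pools that untargeted bone, and any old bone in the region, with your effect. Restricting it to the hole discards surface bone you care about.

1. Map recombination in injured reporter mice on your exact tamoxifen schedule.
2. Commit now to new bone area at the labeled sites as primary.
3. Harvest at five weeks with both surfaces intact. Decalcify, cut sagittally through the center and stain with H&E. Include a fixed 0.5 mm flank, or more if pilot sections show growth farther out.
4. Identify new bone by cement line, staining and collagen alignment. Outline it above the old outer cortex, beyond the cut edge and beneath the inner cortex.
5. Average each area per mouse and compare genotypes site by site, keeping microCT secondary.

Losses should follow the reporter. Normal dural bone would tell you nothing about whether dural cells need Igf1r.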